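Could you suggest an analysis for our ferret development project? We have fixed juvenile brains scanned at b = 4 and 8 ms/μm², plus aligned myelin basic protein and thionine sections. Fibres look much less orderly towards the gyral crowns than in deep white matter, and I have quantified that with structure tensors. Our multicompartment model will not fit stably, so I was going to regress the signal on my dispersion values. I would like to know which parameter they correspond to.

Measure myelin area fraction before you run that regression. Your disorderly crowns are probably also less myelinated. Fanning and reduced axonal fraction both weaken anisotropy, but only the latter moves the spherical mean. A little density leaking into your slope can therefore hand extra-axonal space a confident win.

Put area fraction and dispersion from both stains, centred, into one design matrix with an intercept, and fit each shell's l=0 and l=2 measures. This is the decisive step.

Multiply the myelin dispersion coefficients by that metric's 0.1th to 99.9th percentile range to get Δy, and bootstrap voxels for its covariance C. Perturb about 20,000 parameter sets suited to young fixed tissue, swapping fractions pairwise, to learn derivative means μ and covariances Σ at your baseline. Rank candidates by Δy ~ N(aμ, a²Σ + C), integrated over either sign of a.

I would treat this as unproven in ferrets, so overlay the winner's prediction on your data. Also run your original regression. If its winner differs, your metrics share variance.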